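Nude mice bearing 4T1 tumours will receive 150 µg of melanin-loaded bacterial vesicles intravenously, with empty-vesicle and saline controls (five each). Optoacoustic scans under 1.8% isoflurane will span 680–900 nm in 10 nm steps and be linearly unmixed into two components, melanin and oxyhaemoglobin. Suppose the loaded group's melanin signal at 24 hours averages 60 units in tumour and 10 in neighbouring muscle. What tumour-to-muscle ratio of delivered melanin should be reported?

No ratio of delivered melanin should be reported from this unmixing. The arithmetic gives 6:1, but that is a ratio of signal assigned to melanin, which will include deoxygenated blood.

The fit can explain each spectrum only as melanin plus oxyhaemoglobin. Between 680 and 900 nm, oxyhaemoglobin absorption generally rises, whereas melanin absorption falls. Deoxyhaemoglobin also falls overall, apart from a peak near 760 nm, so with no component of its own it will be assigned largely to melanin.

This would matter little if deoxyhaemoglobin were scarce, but it is a major absorber at these wavelengths, and 4T1 tumours are typically poorly oxygenated compared with muscle. The error therefore differs between the two tissues and probably inflates the tumour signal most. As an illustration, blood contributions of 40 units in tumour and 5 in muscle would leave a true ratio of 4:1. Other plausible backgrounds give quite different ratios, especially with such a small denominator.

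Unmix the same scans again with melanin, oxyhaemoglobin and deoxyhaemoglobin. The 23 wavelengths are ample, and the 760 nm feature helps separate them. Process the saline and empty-vesicle groups identically to establish the remaining false melanin signal. The empty-vesicle group is the better reference, because bacterial vesicles can themselves alter tumour blood content and oxygenation. Report the background-corrected ratio if muscle melanin is measurably above that reference, and otherwise report the two tissue signals separately.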